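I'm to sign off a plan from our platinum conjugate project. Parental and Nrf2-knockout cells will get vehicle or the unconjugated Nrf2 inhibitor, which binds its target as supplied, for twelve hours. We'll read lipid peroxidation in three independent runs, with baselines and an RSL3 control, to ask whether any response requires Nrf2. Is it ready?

This knockout changes the cell's reducing chemistry along with the target. That matters when a compound needs the same chemistry to become active, since failed activation then imitates target dependence. With a Pt(IV) conjugate, Nrf2 loss might slow payload release. Labs disagree on that, and glutathione levels wouldn't tell me, so for a conjugate I'd include free cisplatin and check uptake and release in each line.

But there has to be an activation step to impair. These wells get the inhibitor already in its working form, with no Pt(IV) to reduce and nothing to release. RSL3 covers the separate question of headroom. I'll approve the three runs as written and report baselines beside the fold changes.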